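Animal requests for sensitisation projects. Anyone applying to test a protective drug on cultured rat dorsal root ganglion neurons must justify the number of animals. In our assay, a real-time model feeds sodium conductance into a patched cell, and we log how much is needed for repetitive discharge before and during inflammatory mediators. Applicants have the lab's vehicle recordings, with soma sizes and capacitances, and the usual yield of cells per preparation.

1. Base the request on convertible, transiently spiking neurons above 30 µm. Small putative nociceptors are already almost repetitive and offer about a quarter of the signal, so even full protection would probably go undetected in an ordinary sample.
2. Use recordings made from −65 mV at each condition's own rheobase, with more than three spikes as the criterion, because fixed steps measure another property.
3. Subtract each cell's threshold during mediators from its baseline, in nS/pF. Retain thresholds of zero, since these cells crossed the tipping point. Do not take logarithms.
4. From the mean difference Δ and its standard deviation, calculate 16 × (SD/(fΔ))² cells per group, where f is the fraction of block worth detecting. This gives 80% power at the 5% level. Prefer our own vehicle values, because general estimates are weakly supported.
5. Add drift controls and an allowance for large cells that cannot be converted, then divide by yield per animal, spreading each group over several preparations.
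6. If the target occurs only in small neurons, budget for many more cells or another readout, because larger cells cannot test it.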